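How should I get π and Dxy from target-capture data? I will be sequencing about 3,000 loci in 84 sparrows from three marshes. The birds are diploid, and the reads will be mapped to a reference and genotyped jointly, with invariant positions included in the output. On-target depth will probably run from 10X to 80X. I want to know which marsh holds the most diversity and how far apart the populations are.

Before you reduce the data to sites genotyped in all or nearly all birds, test what that does to diversity per site. In haploid fruit flies called individually from short reads, this step preferentially removes variable sites. At its strictest it discards most variation and pulls genomes toward the reference, yet it weakens the depth trend and so looks like a fix. Whether jointly called diploids behave this way has not been established, so run the following check.

1. Mask low-quality genotypes bird by bird. Make one dataset with your intended completeness filter and one without it.

2. In each, calculate every pair's distance over the positions called in both birds, including invariant ones. At a biallelic site, the difference is p(1 − q) + q(1 − p), where p and q are the birds' alternate-allele fractions of 0, 0.5 or 1. Sum this and divide by the number of shared positions. For distance to the reference, set q to zero.

3. Plot each bird's mean distance to others from its marsh, and its reference distance, against depth in both datasets. If you pool marshes, use distance to a panel about equally related to all three, because ancestry can imitate a depth effect.

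4. Compare the heights of the curves. If the filter lowers per-site diversity or moves birds toward the reference, drop it, even if its curve is flatter. This is the most important comparison.

5. If unfiltered distance climbs with depth, keep the birds beyond where it levels off and plot again. Take the cutoff from your sparrows, since a value from flies may not transfer.

6. Average distances within marshes for π and between marshes for Dxy. Compare the effect of any remaining slope with the differences you hope to report.

These plots cannot exclude a bias that affects every bird alike. Still, if the filter changes neither measure and unfiltered distance does not rise with depth, keep your pipeline and use all 84 birds.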